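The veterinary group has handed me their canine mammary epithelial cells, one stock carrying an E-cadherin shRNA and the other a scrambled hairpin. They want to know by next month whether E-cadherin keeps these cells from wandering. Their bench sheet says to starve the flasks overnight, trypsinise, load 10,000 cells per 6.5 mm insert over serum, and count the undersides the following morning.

What will my scrambled cells look like when they first sense serum? They will be scattered and fresh from trypsin, with their junctions gone. They could cross as freely as the knockdown, and I would wrongly report that E-cadherin does nothing.

So I will raise the load to 40,000 washed cells, enough to touch, and move the starvation onto the insert. They get 12 hours there in medium free of serum, insulin and IGF1, with 150 µL on top and 600 µL underneath. Mammary media often contain insulin, so I must read the recipe. Only then will I lift each insert gently into 10% serum, fixing a spare to count early crossers. I will try 16 hours of migration and express knockdown relative to scrambled within each run.

This approach comes from melanoma cells, and I cannot assume starved dog cells will join up. Before the real run, I will check viability and stain controls for E-cadherin at transfer time. Without clear borders, I will not trust a null result.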